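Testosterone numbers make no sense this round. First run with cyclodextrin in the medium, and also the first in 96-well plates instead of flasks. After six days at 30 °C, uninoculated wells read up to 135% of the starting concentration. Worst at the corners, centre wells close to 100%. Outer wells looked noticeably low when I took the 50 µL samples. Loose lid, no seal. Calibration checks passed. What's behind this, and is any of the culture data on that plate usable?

This is almost certainly evaporation. Losing about a quarter of the volume gives 135%, and the low outer wells and corner pattern both fit. A cyclodextrin effect would also show in the centre.

Some of the culture data can be rescued:

- Centre wells are usable where neighbouring uninoculated wells stayed near 100%.
- Outer wells are only qualitative. Near-complete loss of testosterone still means removal, but modest degradation could be hidden, and growth readings are distorted too.
- Normalising to uninoculated wells in equivalent positions gives a rough correction, though not one good enough for rates or ranking strains.

If you still have the plate, measure the remaining volume in a few corner and centre controls, adding back the 50 µL sampled. Concentration times volume should roughly match the starting amount, provided the plate hasn't dried further.

For the repeat, fill the perimeter with 200 µL of sterile water and use the inner 60 wells, scattering controls and replicates among them. Add a breathable seal under the lid and incubate in a box with wet towels, since breathable seals still lose water. Weigh the plate at the start and end, and extract whole wells with an internal standard so that volume no longer affects the result. If controls still drift by more than about 10%, move to deep-well plates or glass tubes.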